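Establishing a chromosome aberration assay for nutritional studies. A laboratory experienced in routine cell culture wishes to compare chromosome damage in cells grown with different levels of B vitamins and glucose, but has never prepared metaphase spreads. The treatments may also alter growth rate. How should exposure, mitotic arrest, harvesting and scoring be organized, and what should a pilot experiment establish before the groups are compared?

Expose cells for several population doublings, harvest while they are still growing exponentially, and score equal numbers of metaphases on coded slides. Start with a stable, near-diploid line and 7 to 14 days in defined medium with dialyzed serum, since ordinary serum supplies B vitamins. Include a mannitol osmotic control, and adjust seeding so that all groups reach 50 to 70% confluence at harvest.

Add colcemid at 0.1 µg/mL for two hours, then pool floating and trypsinized cells. Swell them in 75 mM KCl for 15 minutes at 37°C, fix three times in fresh 3:1 methanol:acetic acid, drop onto slides and stain with Giemsa. Add the first fixative dropwise to prevent clumping.

Score about 100 metaphases per group in each of three independent experiments. Report the percentage of aberrant cells, listing breaks and exchanges by type and keeping gaps separate.

The pilot should establish doubling time, viability and mitotic index in each medium, along with readable spreads, background damage and agreement between scorers. Confirm that you can detect a positive control, such as overnight mitomycin C at 50 to 100 ng/mL. If slow cultures yield few metaphases, harvest more cells, since longer arrest overcondenses chromosomes. Include a second harvest time to catch delayed, damaged cells. If growth differs greatly, add a cytokinesis-block micronucleus assay, which restricts scoring to cells that have divided.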